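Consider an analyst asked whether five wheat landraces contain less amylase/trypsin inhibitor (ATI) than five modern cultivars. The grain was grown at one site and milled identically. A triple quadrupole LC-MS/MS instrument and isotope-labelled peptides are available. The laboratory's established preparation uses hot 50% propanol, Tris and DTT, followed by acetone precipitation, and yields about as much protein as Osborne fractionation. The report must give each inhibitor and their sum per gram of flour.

Extract these flours with 50 mM ammonium bicarbonate at pH 7.8. Treat 50 mg with 0.5 mL for 30 minutes at room temperature, repeat, and dry the combined supernatants under vacuum. Take up the material in 1:1 Tris buffer (pH 8.5) and 1-propanol, add the standards, then reduce, alkylate, dry and digest overnight with trypsin.

Although the hot solvent seems more thorough, it can be expected to give less summed ATI. Its high yield mostly reflects gluten and says little about minor, salt-soluble proteins. The deficit falls chiefly on the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI, while CM2, CM16 and CM17 are recovered about equally either way. The bias thus depends on each wheat's composition and could distort the landrace comparison. Labelled peptides do not remove it, and no general correction factor is established.

Bicarbonate recovery is not necessarily complete, and evidence across laboratories is inconsistent. Before committing the collection, prepare replicates of one landrace and one cultivar by both routes and compare each ATI, particularly the dimers.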